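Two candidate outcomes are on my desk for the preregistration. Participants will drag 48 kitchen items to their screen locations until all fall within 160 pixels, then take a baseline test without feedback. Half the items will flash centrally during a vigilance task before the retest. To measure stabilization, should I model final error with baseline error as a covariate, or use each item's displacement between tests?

People can finish this training while still consistently off target. What they remember is then their own estimate, and that is presumably what a bare reminder brings back. Knowing only the size of two misses can't tell me whether the estimate stayed put.

A kettle placed 70 pixels too high, and later 70 too far right, looks perfectly retained to the covariate model, despite travelling nearly 100. I could overlook cues that prevent such travel.

I'll register displacement from the baseline placement as primary, excluding likely baseline guesses. I'll also register a fallback: unless most participants' mean displacement is below their mean final error, with conditions pooled, error takes over. Less displacement for cued items would indicate stabilization. Either way I'll report both scores, since a kettle that never moves can still be misplaced.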